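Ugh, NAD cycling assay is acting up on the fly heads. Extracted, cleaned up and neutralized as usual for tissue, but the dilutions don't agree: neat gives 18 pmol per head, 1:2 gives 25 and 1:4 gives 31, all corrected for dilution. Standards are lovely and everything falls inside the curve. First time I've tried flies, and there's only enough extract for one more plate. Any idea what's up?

Something in the extract is most likely suppressing the signal, and with fly heads my first suspect is eye pigment. It can survive cleanup, absorb or quench your readout, and possibly interfere with cycling. Salt or off pH from neutralization comes second. Your values are still climbing, so even 31 is probably low. A simple inhibition model extrapolates to roughly 40 pmol per head, but don't report that yet.

Before using the last plate, spot a little extract on pH paper and spin out any precipitate. Then run 1:4, 1:8 and 1:16 in duplicate, each with and without an NAD spike about equal to its expected content. Extend the standards downward, read kinetically, and include extract without cycling enzyme for background. Also put standards in a mock extraction blank, since suppression there points to your reagents.

If you can spare two wells, add finished reaction product to extract and to buffer, without further cycling. A smaller signal increase in extract means optical interference, while an equal increase points to inhibition of the reaction.

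Use the dilutions that agree and recover about 90 to 110% of the spike. If none do, calculate by standard addition from the spiked pairs, so the plate still gives you an answer. Next time, use fewer heads per volume, and match eye color across groups, since pigment differences could masquerade as NAD differences.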